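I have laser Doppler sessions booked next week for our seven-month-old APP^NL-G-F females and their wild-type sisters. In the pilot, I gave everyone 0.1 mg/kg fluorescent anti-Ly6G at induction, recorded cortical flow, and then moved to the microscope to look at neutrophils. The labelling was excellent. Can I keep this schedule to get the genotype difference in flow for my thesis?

Move the antibody to after your resting flow recording, and use that baseline for your thesis. Even this non-depleting dose can lift flow in amyloid mice, probably because neutrophils stick less firmly. Their wild-type sisters have few blockages to clear, so injecting everyone can still hide part of the difference.

The evidence is slim and other groups' findings vary, so check it by continuing to record at the same site after injection in both genotypes, alongside vehicle controls. Meanwhile, describe your pilot deficit as measured after anti-Ly6G and probably too small.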